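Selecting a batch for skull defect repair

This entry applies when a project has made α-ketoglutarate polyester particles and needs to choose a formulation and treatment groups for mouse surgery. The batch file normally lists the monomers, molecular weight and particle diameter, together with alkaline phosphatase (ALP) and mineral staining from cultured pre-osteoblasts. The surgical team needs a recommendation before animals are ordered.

1. Check the diol before considering release duration. Cells engulf these particles and receive one diol per α-ketoglutarate. Slow-release designs using 1,10-decanediol can suppress differentiation and amplify inflammation, undermining the repair you want.
2. Default to 1,8-octanediol, which is better tolerated. Stir equimolar monomers without catalyst for 36 hours at 120 °C under vacuum.
3. Favor small, more hydrophilic particles, which tend to be more osteogenic. Include 6 kDa polyethylene glycol in the melt at the same mass as α-ketoglutarate, sonicate the emulsion for two minutes, and titrate around 20–30 µg per well in 24-well plates.
4. Advance only batches whose ALP and mineralization exceed untreated, diol-only and size-matched PLGA controls. Tolerance of free diol alone can miss harm from engulfed particles.
5. Test macrophages with and without lipopolysaccharide, because resting cells may hide amplified inflammation. Expect little change from octanediol particles.
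6. Include groups receiving BMP2 or transplanted cells, each with and without particles. Repair by particles alone remains unproven, and the diol ranking rests on limited culture evidence.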